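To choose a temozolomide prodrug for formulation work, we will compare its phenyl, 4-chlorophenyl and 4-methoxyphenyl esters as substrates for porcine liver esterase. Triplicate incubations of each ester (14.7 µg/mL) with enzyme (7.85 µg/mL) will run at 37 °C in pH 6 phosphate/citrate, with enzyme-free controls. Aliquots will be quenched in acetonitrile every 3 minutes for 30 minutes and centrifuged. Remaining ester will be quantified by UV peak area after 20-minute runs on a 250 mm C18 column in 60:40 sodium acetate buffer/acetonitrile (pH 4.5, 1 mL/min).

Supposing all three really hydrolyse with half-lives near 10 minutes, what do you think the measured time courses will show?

Your assay is the standard one for simple drug esters, and it relies on the parent being distinguishable from its products and staying intact after quenching. Both assumptions deserve a look, because your esters release UV-absorbing phenols and contain a hydrolysable ring.

A product hiding under the ester peak would make the signal level off and the hydrolysis look slower. Temozolomide acid retains the parent chromophore, but it is very polar and largely ionized at pH 4.5, so it should elute near the solvent front. The phenols could run closer to their esters, but they would need both to overlap on a 250 mm column and to absorb appreciably at your wavelength. The imidazotetrazinone absorbs strongly near 325 to 330 nm, where these phenols are essentially transparent, so detecting there removes the concern.

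The ring also opens in neutral or alkaline water, which could matter while samples queue for many hours. However, pH 6 slows this greatly, and the usual excess of acetonitrile, followed by centrifugation, should stop the esterase. Chemical loss should be small beside a 10-minute half-life. Keep the vials chilled, and your enzyme-free controls will reveal any drift.

I expect all three time courses to show the real hydrolysis, falling approximately exponentially to about 50% at 10 minutes, 25% at 20 and 12% at 30, with nearly flat controls. The measured half-lives should all be near 10 minutes, so esterase susceptibility would give you little reason to prefer one ester.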